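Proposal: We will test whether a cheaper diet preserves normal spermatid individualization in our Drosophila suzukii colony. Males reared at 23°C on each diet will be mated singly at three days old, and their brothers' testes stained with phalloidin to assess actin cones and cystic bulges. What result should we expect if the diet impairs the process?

Review: You could see no difference at all. Your assays establish that the apparatus assembles and that some product emerges, and both can remain true when much of the work goes unfinished. Virologists meet this with murine leukemia virus cores, which certain nucleotides keep intact without restoring full DNA synthesis, for unknown reasons.

Your cones, like those cores, could look sound while accomplishing little, and the successful cysts would still provide offspring. You would then approve a harmful diet.

In D. melanogaster, a fertile mutant with coordinated cones and large bulges can have roughly half its cysts wholly unindividualized. The evidence is thin, and I can't predict a figure for your species or diet. Please add electron microscopy of mature cysts from several males per diet, using the standard diet to gauge how often you mistake unfinished cysts for failures. Record membrane enclosure and cytoplasm removal as separate scores, and state now how closely each must match controls to count as normal.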